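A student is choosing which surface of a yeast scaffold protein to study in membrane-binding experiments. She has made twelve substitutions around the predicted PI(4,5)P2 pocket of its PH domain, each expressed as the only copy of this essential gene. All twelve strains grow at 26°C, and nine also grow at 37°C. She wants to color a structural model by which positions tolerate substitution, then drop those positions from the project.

The map depends on what a growing spot implies. In a simple model, the fraction of protein bound to lipid is f = L/(L + K), where L is the available lipid level and K is the dissociation constant. Cells grow when f exceeds some threshold.

Warming may weaken a mutant's binding, raising K, but it can also raise PI(4,5)P2, and hence L. Since f = 1/(1 + K/L), only the ratio matters. If K climbs first and L catches up, f can dip below the threshold and recover. Two passing endpoints therefore cannot guarantee growth between them. Pocket mutants can indeed fail at 35°C yet grow at 37°C, although this explanation is unproven and the frequency is unknown.

It follows that she must sample the interior. She should spot all twelve strains beside wild type at 26, 30, 35, and 37°C in verified incubators, score after two days, and repeat any reversal. A position stays in the project if its mutant fails at any temperature. Until then, the nine apparent passes should read "grows at 26°C and 37°C; intermediate temperatures untested" and remain uncolored.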